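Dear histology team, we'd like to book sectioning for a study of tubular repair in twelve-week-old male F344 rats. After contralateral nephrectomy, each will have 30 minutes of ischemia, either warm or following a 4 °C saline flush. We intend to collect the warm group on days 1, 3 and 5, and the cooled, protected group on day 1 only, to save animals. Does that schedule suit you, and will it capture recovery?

Thanks for asking before you book. The short arm of your schedule rests on a step being benign, when that step removes the fluid the tissue normally lives in. Cells without the energy to control their volume can be hurt by the replacement, cold or not. And if two injuries differ mainly in how long they last, an early sample makes them look alike.

In your cooled rats, saline will stand in for buffered blood, probably promoting swelling and cytoskeletal damage. Both groups may show necrosis on day 1, so you would stop collecting before they separate, and could miss that the "protected" kidneys heal more slowly.

Warm clamping for 30 minutes is mild, with necrosis resolving by about day 5. After cold saline, injury can be worse and still present then. Please book days 1, 3 and 5 for both groups, with separate animals for each day, plus shams. Other labs have had mixed results, so check first in a small pilot, comparing creatinine on day 1 and histology on days 3 and 5. If you want the least injurious flush, use preservation solution at 4 °C, and give that group the full schedule too.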